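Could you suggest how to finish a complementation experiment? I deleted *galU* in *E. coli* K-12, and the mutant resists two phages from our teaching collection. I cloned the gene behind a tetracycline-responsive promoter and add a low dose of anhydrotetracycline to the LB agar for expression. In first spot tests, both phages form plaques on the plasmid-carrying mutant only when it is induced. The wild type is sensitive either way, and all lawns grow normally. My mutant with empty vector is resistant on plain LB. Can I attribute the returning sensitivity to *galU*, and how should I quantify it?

Yes, your comparison of induced and uninduced cells supports that reading.

Such a comparison becomes misleading when a sugar-metabolism mutant is induced with a sugar, such as arabinose. The sugar can restore infection by itself, even when no bypass is apparent and bulk polysaccharide stays low. In that case, the mutant without the gene must be tested with the same sugar before the gene gets credit. Your inducer is anhydrotetracycline, which supplies no sugar, so your two media offer the cells the same carbohydrates. Go ahead with the usual measurement.

1. Grow the wild type and the complemented mutant with and without anhydrotetracycline to similar densities. Keep your empty-vector mutant as the resistant reference, and maintain selection for the plasmids.
2. Pour lawns from one batch of LB, matching the inducer in the agar to that in each culture. Stay at the dose that gives normal growth, and protect the inducer from light.
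3. Spot tenfold dilutions of each phage on every lawn. Look for individual plaques, since concentrated lysate can clear a spot without productive infection.
4. Calculate each titer as the plaque count divided by the product of the volume plated in milliliters and the dilution, expressed as a fraction.
5. Divide the titer on the test strain by the wild-type titer on the same medium to obtain the efficiency of plating. Where there are no plaques, report the detection limit.
6. Repeat with independent cultures, keeping the results for the two phages separate.

An efficiency that rises toward one on induction shows complementation. If a few plaques turn up on uninduced lawns while the empty-vector mutant has none, promoter leakage is the likely explanation, and your conclusion stands. You can then report that expressing *galU* restores susceptibility to both phages.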